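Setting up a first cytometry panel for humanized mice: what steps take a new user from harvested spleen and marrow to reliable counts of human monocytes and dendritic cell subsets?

I'd build one modest panel around human versus mouse CD45, add counting beads, and rehearse on a spare engrafted mouse. Check your strain first, since standard NSG mice support human myeloid cells poorly compared with NSG-SGM3 or MISTRG.

Mince the spleen and digest for 25 minutes at 37°C in 1 mg/mL collagenase D with 50 µg/mL DNase I. Mashing alone is fine for monocytes but recovers fewer DCs. Flush marrow from the same bones in every mouse. Filter both at 70 µm, lyse red cells for two minutes in ACK, and wash into a recorded volume of cold PBS with 2% FBS and 2 mM EDTA.

Stain 2 to 3 million cells with fixable viability dye in plain PBS, wash, and block both human and mouse Fc receptors. Add titrated antibodies for 30 minutes at 4°C in 100 µL, then wash twice. Use both CD45s, HLA-DR, CD14, CD16, CD11c, CD123, CD1c and CD141, with CD3, CD19, CD56 and CD34 in one dump channel. Bring single stains, fluorescence-minus-one controls for the DC markers and, ideally, nonengrafted tissue.

Gate live singlets, then human CD45 positive, mouse CD45 negative, dump negative, HLA-DR positive cells. Identify monocytes using CD14 and CD16. Among the double negatives, pDCs are CD123 high and CD11c negative, cDC1s are CD141 high, and cDC2s express CD1c and CD11c. Add CLEC9A if you have room, as it makes cDC1 identification firmer. Aim for at least 100 events in the rarest gate, which gives about 10% counting error.

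For absolute numbers, stain a small measured aliquot for CD45 and viability, add beads and acquire without washing. Divide live human CD45 events by bead events, multiply by beads added, and scale to the whole suspension. Multiply that by each subset's fraction of human CD45 cells, and report per spleen or femur alongside chimerism, since engraftment varies widely.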